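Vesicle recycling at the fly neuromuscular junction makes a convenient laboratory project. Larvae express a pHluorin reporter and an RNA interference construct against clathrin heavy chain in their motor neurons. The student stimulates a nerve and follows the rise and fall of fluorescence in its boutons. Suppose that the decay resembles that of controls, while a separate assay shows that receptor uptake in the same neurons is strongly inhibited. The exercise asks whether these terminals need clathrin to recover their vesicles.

Answering no would assume that both processes need equal amounts of clathrin. In mouse neurons, a quarter of the normal amount can sustain retrieval while transferrin uptake largely fails, yet retrieval collapses near an eighth, even at physiological temperature. Prepare graded knockdowns reaching at least 90% loss. For each, divide background-subtracted clathrin staining by that in control neurons, and plot receptor uptake and initial fluorescence decay rate against this fraction. If retrieval holds, claim tolerance of that depletion only. Laboratories report mixed results, so establish the thresholds afresh in flies.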